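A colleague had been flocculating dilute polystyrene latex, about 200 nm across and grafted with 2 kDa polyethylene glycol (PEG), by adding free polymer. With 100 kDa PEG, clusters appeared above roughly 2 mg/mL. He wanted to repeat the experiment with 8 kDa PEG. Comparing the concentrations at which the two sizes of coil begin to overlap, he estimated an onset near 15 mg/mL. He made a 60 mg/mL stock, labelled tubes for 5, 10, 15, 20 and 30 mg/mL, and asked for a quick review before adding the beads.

Every one of these tubes will probably stay dispersed, because the estimate is about sixfold low. On PEG-grafted latex of this kind, expect 2–8 kDa PEG to need 40–50 times the mass concentration of 100 kDa PEG. Overlap scaling gives only about sevenfold, and the hard-sphere attraction formula gives about 1.5-fold.

Small coils may penetrate the grafted layer, whose soft repulsion may also mask their short-ranged attraction, although this explanation is untested. The likely onset also exceeds the overlap concentration of 8 kDa PEG, about 50 mg/mL, where dilute formulas fail.

He should revise the plan as follows.

1. Multiply the long-chain onset by 40–50, which gives 80–100 mg/mL. This is already a mass ratio, so no molecular-weight conversion follows.
2. Make a stock of about 300 mg/mL. When mixed 1:1 with beads, even 200 mg/mL would barely reach onset.
3. Prepare final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Keep the beads at their working concentration throughout, since that also affects onset.
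4. Hold the tubes near 20 °C, because heating can change how PEG interacts with the beads.
5. Look for rapid bulk separation and sediment. The strings and branched clusters that long chains build over days are not the expected sign with short chains.
6. Add closer concentrations around the first positive tube, or extend the series upward if none separates.
7. Dilute a positive sample below onset and mix gently. Flocs held together by depletion, the attraction caused by excluding free polymer from between the beads, should redisperse.

The evidence for the multiplier is thin and covers one particle type. It may not transfer to bare particles, other coatings or adsorbing polymers, and it is not a scaling law. He should use it to choose the range and let his own tubes establish the dose.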